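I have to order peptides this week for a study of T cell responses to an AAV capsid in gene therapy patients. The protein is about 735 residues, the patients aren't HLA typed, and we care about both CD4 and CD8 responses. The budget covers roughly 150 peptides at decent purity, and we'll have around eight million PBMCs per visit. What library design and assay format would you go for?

I'd order 15-mers overlapping by 10, which covers 735 residues in 145 peptides, and run IFN-γ ELISPOT on whole PBMCs. That detects CD4 and CD8 responses without HLA typing. An overlap of 11 gives slightly better CD8 coverage but needs about 181 peptides, so check whether a ready-made set exists for your serotype.

1. Match the sequence to your actual vector. Request at least 80% purity, ideally 90%, with individual aliquots for later mapping.
2. Dissolve in DMSO and make three consecutive pools of 48 or 49 peptides. Use 1 to 2 µg/mL per peptide, keeping final DMSO below 0.5%.
3. Rest thawed cells, then plate 200,000 to 250,000 per well for 18 to 24 hours.
4. Run the pools and a matched DMSO control in triplicate, with CEF and PHA in duplicate. Those 16 wells need at most four million cells, leaving room for thawing losses.
5. Define positivity beforehand, commonly above 50 spots per million and three times background. Include a pre-dose sample, since natural AAV exposure is common.

ELISPOT on whole PBMCs won't identify the responding subset, so follow up positives if cells remain. One anti-CD8 Dynabead separation can supply both assays: plate the unbound cells for CD4 responses and the CD8 cells still on their beads. Don't reverse it, as bead-bound CD4 cells can respond poorly. Check this against CD4-depleted PBMCs in a known responder first, and titrate each fraction, since CD8 cells may need more of a long peptide than suits CD4 cells. If subset assignment is a primary endpoint, intracellular cytokine staining is better, though less sensitive for weak responses.

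Order enough for the whole study and freeze single-use pools, so lot changes can't mimic changes between visits.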